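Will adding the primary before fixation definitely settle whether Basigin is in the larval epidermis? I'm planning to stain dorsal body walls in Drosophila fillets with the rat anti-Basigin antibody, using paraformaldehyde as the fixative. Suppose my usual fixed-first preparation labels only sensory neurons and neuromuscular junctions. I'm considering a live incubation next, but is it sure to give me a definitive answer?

Most people would first swap Triton X-100 for Tween-20, but that alone does not recover epidermal signal. Fixing before this antibody can leave the epidermis blank while neurons and junctions stain, making an unreliable negative look well controlled.

No, live incubation isn't sure to be definitive, though it is the right move. It does give signal at epidermal borders and along dendrite segments overlapping Coracle. However, the evidence is qualitative and the stain's specificity isn't established, even if similar patterns from GFP traps argue against a wholly spurious signal. It also misses intracellular protein.

Put the antibody on freshly dissected fillets at 1:100, with no detergent, for 15 minutes at room temperature. Do three PBS rinses spaced 3 minutes apart, then fix right away in 4% paraformaldehyde for 18 minutes. Permeabilize, with 0.3% Tween-20 as a reasonable guess, and add your secondary.

Switch to live staining, include a no-primary control, and treat the border signal as confirmed Basigin if epidermal knockdown reduces it.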